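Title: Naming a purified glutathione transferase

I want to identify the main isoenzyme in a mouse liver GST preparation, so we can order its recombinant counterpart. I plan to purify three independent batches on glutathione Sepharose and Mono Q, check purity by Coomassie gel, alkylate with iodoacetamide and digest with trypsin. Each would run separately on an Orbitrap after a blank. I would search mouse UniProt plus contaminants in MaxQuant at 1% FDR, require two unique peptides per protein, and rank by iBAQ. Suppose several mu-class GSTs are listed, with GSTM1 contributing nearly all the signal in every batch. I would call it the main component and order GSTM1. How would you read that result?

The columns get the first chance to shape our answer. Glutathione Sepharose retains some GST classes better than others, and Mono Q separates isoenzymes by charge, so the preparation may not mirror the liver. Since we only want to name what is in the preparation, that selection does no harm. Glutathione from the elution could form mixed disulfides, and iodoacetamide can modify residues besides cysteine, but losing a few peptides that way would hardly conceal an abundant protein.

Sequence similarity deserves more thought. Mu-class subunits run almost together on a Coomassie gel and share tryptic peptides. MaxQuant normally assigns shared peptides to the protein group with the most identifications, so GSTM1 could receive signal belonging to its relatives. Requiring two unique peptides supports each protein's presence but does not prevent this inflation.

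Could that give us the wrong winner? If GSTM2 or GSTM3 were really dominant, its own distinguishing peptides would be intense and would still be credited to it. These proteins differ enough to yield several such peptides, so we would expect a substantial competing signal. Shared assignment could reverse a close ranking, but it is very unlikely to give a minor component nearly everything. Their similar lengths and peptide counts also mean that iBAQ normalisation should not create such a gap.

The preceding blanks address carryover, and the contaminant search accounts for keratin and trypsin. The minor mu subunits may be real, perhaps in heterodimers with GSTM1, but small amounts could pair with only a small share of it.

We can read this as GSTM1 being the main component and order it as planned. I am confident that the risk of naming the wrong isoenzyme is low, even if iBAQ somewhat overstates its exact share.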